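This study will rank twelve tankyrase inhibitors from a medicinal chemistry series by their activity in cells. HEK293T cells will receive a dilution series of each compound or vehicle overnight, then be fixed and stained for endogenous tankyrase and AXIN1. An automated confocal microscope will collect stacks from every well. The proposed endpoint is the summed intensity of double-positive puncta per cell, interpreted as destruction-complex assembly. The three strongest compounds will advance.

Add an E1B-55k co-stain and split the endpoint into E1B-associated signal, remaining foci and diffuse signal. This resident adenoviral protein draws AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm, without any overexpression. Tankyrase inhibition brightens both measured proteins there, so a pooled score could rank compounds by aggregate loading.

Because findings differ among laboratories, a pilot plate will establish how common the bodies are in our cells. Neither position nor size will determine classification.

E1B-55k will be thresholded against a negative line, segmented in three dimensions and hole-filled, with a margin reflecting resolution and registration error. These masks are unbenchmarked and will be reviewed by eye. Overlapping objects will be set aside before faint foci are detected in at least 100 cells per condition.

Leading compounds will be retested with two independent E1B-55k siRNAs and a control, with depletion verified by immunoblot near 72 hours and residual rods masked. Advancement will require confirmation in an unrelated WNT-competent line lacking E1B-55k.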